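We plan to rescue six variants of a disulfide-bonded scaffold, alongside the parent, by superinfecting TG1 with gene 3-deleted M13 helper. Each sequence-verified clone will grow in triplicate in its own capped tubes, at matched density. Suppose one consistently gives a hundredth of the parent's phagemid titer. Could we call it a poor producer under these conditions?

These cells can take up the kind of particle they release, which raises the question of whether one clone could suffer for another's faults. In pooled libraries, superinfection can give titers logs below the parent's, possibly because harmful variants spread through F pili. That is when one moves production to F-negative cells carrying helper DNA.

Such interference needs different variants sharing a culture, however, and each of your tubes holds just one. Any phagemid entering a cell encodes what that cell already has. So yes, the low yield belongs to that clone under these conditions. Superinfect as planned, titer on TG1, and report each yield relative to the parent.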